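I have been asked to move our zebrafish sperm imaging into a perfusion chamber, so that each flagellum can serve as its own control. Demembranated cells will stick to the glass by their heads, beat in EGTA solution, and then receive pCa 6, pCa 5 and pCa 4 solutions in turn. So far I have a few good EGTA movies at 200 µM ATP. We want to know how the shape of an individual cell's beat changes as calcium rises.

My design needs the same cell to keep beating through the last solution, so that is where I should choose the recipe. Extra ATP quickens the beat but leaves fewer sperm active, particularly in calcium. At 200 µM, I could lose every cell at pCa 4 and mistake that for arrest by calcium alone. My EGTA movies cannot rule this out.

I will first load separate chambers with 50, 100, 150 and 200 µM ATP, each in both 0.1 mM EGTA and pCa 4 solution. All will contain 50 µM ADP to make frequency less variable. The evidence for the ATP ceiling is narrow, so I need to find it in my own buffer. I will record the proportion beating separately from frequency, then take whichever level keeps the most cells beating steadily at pCa 4, probably 50 µM. That level goes into every reservoir.

For each cell and solution, I will trace at least five frames across a cycle, regress pooled tangent angle on arc length, and compare absolute slopes as my measure of asymmetry. I will also report how many cells stop.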